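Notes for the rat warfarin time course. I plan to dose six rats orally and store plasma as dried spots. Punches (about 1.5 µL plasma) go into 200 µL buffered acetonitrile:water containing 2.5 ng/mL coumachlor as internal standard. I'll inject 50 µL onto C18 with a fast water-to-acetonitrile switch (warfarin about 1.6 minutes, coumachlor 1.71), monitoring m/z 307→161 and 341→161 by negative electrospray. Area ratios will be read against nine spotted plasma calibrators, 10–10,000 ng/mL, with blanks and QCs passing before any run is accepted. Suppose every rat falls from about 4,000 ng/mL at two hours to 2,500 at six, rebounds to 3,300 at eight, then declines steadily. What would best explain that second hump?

The rebound is about 32%, in every rat, so an analytical explanation would need to be both large and tied to sampling time. Warfarin and coumachlor elute close enough that they could affect each other's ionization. However, your extracts contain only about 19 to 30 ng/mL warfarin over this interval, with constant internal standard, and the calibrators experience the same competition. That might bend the curve slightly, but it wouldn't make a falling concentration read as a rising one. Passing QCs also argue against it.

Metabolite interference is unlikely too, since hydroxywarfarins and warfarin alcohols have different precursor masses from the 307 you select.

That leaves a real second input into the blood. Delayed gastric emptying could deliver part of an oral dose late, but warfarin is readily absorbed, and your high two-hour level followed by a clear fall suggests that much of it was already in. Rats also excrete warfarin-related material in bile, from which drug can be reabsorbed, including after conjugates are cleaved in the gut.

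The best explanation is therefore enterohepatic recirculation, perhaps synchronized by a shared feeding schedule. The oral profile alone can't exclude late absorption. If you need to establish the mechanism, the hump should persist after intravenous dosing and shrink with bile diversion.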